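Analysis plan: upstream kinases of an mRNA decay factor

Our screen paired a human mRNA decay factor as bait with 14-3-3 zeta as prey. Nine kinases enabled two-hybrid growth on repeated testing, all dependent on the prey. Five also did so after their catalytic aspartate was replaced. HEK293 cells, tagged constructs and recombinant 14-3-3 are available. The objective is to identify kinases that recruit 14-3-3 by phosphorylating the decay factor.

A sensitive growth reporter can be fully triggered by a kinase that spans bait and prey, even when that same kinase also phosphorylates the bait. Excluding the five hits with growing mutants could therefore lose true regulators. Their mechanism will be listed as undetermined, and all nine will be tested.

The primary comparison will be active kinase against dead kinase and empty vector, each co-expressed with bait in independent HEK293 transfections with comparable expression. The first endpoint is the phosphoprotein stain of immunoprecipitated bait divided by its total protein signal. The second is bait recovered on immobilized 14-3-3 divided by input.

A kinase will qualify if its active form raises both endpoints above both controls beyond replicate variation. Other outcomes will be reported as "not detected", given the stain's limited sensitivity to single sites.

Yeast behavior and kinase co-immunoprecipitation with 14-3-3 will only set the order of functional titrations, with activity-dependent nonbinders first. Claims about the site, direct action or physiological relevance will await bait mutants, purified proteins and endogenous kinase perturbation, respectively.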